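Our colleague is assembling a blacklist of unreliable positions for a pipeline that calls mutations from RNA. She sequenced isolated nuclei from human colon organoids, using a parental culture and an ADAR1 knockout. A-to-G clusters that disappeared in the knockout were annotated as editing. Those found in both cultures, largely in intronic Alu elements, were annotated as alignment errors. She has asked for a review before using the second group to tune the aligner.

The RNA came from nuclei, which are rich in introns, and intronic repeats are where ADAR2 continues to work after ADAR1 is lost. It can preserve almost half of the clustered signal even in non-neural cells. Many of her supposed alignment errors may be correctly placed, edited reads, and tuning against them would teach the aligner to reject good data.

She should prepare nuclei from organoids lacking both ADAR1 and ADAR2, then measure G/(A+G) at reference adenosines in the same parental clusters. Given adequate coverage, a fall of 85% or more identifies editing. Only essentially unchanged clusters belong in the artifact set, where genomic variants must still be separated from misalignment. Intermediate cases should stay out of both sets. Her existing knockout remains useful for measuring reliance on ADAR1.

Laboratories disagree about how much editing persists, and organoids may retain little. She can find out by calling clusters separately in each knockout and comparing editing-type transitions with C-to-T and G-to-A. An excess present only in the single knockout indicates real editing by ADAR2.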